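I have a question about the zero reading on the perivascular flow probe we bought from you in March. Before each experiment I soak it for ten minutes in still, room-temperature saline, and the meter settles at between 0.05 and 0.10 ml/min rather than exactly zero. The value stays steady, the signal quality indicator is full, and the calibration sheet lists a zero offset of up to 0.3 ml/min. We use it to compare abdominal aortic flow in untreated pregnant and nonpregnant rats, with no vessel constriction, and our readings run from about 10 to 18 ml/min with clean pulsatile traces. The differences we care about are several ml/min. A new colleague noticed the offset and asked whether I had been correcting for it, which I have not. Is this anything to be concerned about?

No, this is nothing to be concerned about, and your existing data do not need correcting. A small, steady reading in still saline is normal for a perivascular probe, and yours is at most a third of the 0.3 ml/min allowed on the calibration sheet. The full signal indicator and clean pulsatile traces also suggest that it is working properly.

At flows of 10 to 18 ml/min, an offset of 0.05 to 0.10 ml/min is 1% of the reading at worst, which is well below the usual variation between rats. Because you use the same probe in both groups, it also largely cancels when you take the difference. It could not create or hide an effect of several ml/min.

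Your colleague's question would matter more if you were measuring flows of around 1 ml/min or less, as you might in a small branch or beyond a tight constriction. In that situation you would briefly occlude the vessel to record a true zero with the probe in place, and subtract that. The offset on a vessel can differ slightly from the offset in a beaker, so subtracting the saline value would not necessarily improve your current numbers.

Keep the ten minute soak, and note the zero in each day's record so that you have a baseline for the probe. For your methods section, it is enough to say that the zero offset was checked in saline before each experiment, was no more than 0.10 ml/min, and was not subtracted.

If the zero ever starts wandering or exceeds 0.3 ml/min, or the signal quality drops, first dislodge any bubbles, clean the probe as the manual describes and repeat the soak. It would only need checking by us if that failed to restore it. Otherwise, carry on as you are.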